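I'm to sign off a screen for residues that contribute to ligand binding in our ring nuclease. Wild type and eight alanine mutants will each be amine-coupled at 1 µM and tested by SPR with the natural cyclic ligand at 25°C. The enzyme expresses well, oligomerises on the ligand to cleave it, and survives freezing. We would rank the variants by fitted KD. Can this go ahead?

Every ranking here rests on treating all signal decay as one process. A composite reading overstates its supposed subject, and unevenly if the other ingredients vary between samples. Tumour size can hide a drug's killing of cancer cells in this way, probably because fluid and dead tissue make up more of the treated lumps.

My hidden ingredient is probably cleavage by neighbours assembling on the chip. Dense coupling can make wild type look roughly fifty times weaker, with no apparent tightening from stacking. A mutant that merely cuts slowly could then seem a better binder, and one impaired in both respects could seem unchanged.

It isn't ready, then. First I'll run wild type at six coupling concentrations, from 1 µM to 30 nM, with the natural ligand and an HPLC-verified non-cleavable analogue. I want the natural ligand's KD to reach a floor on the sparse surfaces and match the analogue's. Then I'll rank all the mutants using the analogue.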